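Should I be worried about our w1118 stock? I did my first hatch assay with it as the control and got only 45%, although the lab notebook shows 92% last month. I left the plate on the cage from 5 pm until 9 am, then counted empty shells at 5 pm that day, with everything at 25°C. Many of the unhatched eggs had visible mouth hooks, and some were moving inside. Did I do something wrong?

Your stock is almost certainly fine, and you just counted too early. Embryos take about 22 to 24 hours to hatch at 25°C, and at 5 pm yours were between 8 and 24 hours old. Those with mouth hooks and movement were live larvae nearly ready to emerge. Females lay heavily around dusk, which probably explains why as many as 45% had hatched.

If you still have the plate and it has stayed moist, count the unhatched eggs again once it has been off the cage for at least 30 hours. I'd expect something close to the notebook value. Recount any experimental plates too, since they will have the same problem.

For the next assay, I would do the following:

1. Use well-fed, mated flies about 3 to 7 days old, and give them two days to settle in the cage with fresh yeast paste.
2. Discard a first one-hour collection to clear retained eggs, then collect for 2 to 4 hours. Overnight also works if you time everything from plate removal.
3. Move 100 to 200 eggs per genotype into rows of ten on a fresh juice plate, so that you know the starting number. A dab of yeast well away from the rows draws the larvae off.
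4. Keep the plates in a humid box at 25°C and score 30 to 36 hours after the collection ended. Check again at 48 hours, particularly if a mutant might develop slowly.
5. Count unhatched eggs and subtract from the total, because empty shells are easily lost or buried. Aim for three independent collections.

A healthy w1118 stock usually gives about 85 to 95%. If yours stays below roughly 80% at 48 hours, look at the remaining eggs. Uniformly white ones are often unfertilized, so try young flies with plenty of males. Brown ones generally developed and then died, so check for drying or overheating before you replace the stock.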